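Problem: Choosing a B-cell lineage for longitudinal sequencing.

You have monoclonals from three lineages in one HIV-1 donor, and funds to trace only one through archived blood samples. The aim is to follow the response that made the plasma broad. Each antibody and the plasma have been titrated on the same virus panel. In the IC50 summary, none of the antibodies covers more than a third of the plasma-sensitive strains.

Most people would pick the best IC50 coverage, or sort more cells. Either choice can abandon the right lineage, because an antibody that neutralizes only part of each virus population may never reach 50%, however much is added.

1. Fit y = T/[1 + (m/c)^h], where y is percent inhibition, c concentration, m midpoint and h slope. Let the ceiling T float.
2. If several ceilings lie near or below 50%, score the whole panel by absolute IC20 = m × [20/(T − 20)]^(1/h). Count only repeatable, dose-dependent curves with T above 20 that reach 20% within the tested range. Retain IC50 if inhibition is nearly complete.
3. Verify this provisional threshold on the same panel and doses. An irrelevant antibody must stay negative, and weak antibodies must not turn broad. Otherwise, lift it above their noise.
4. Favor the lineage whose sensitive strains match the plasma's and whose IC20s show a strong negative Spearman correlation with ID50, with resistant strains tied last.
5. Before paying for sequencing, check that epitope mutants resistant to that antibody lose plasma sensitivity too.

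Stronger relatives may supply the actual plasma titers, although finding them is not guaranteed.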